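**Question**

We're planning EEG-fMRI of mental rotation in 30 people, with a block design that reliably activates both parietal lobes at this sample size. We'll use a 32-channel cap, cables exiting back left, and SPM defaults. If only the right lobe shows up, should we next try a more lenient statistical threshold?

**Best answer**

Low power is the usual suspect, but your design and sample are adequate. Think instead about filters that act before the statistics. Anything real but faint that they remove stays lost, whatever you loosen afterwards. In mass spectrometry, an early intensity filter can delete weak ions, and relaxing the later signal-to-noise setting won't retrieve them.

Your early filter is SPM's mask, set at 80% of global mean intensity. One participant's dim patch removes those voxels for everybody and can imitate lateralisation.

EEG equipment, probably the cables, can produce such patches, so your left lobe might never be tested. Check individual masks against the anatomy and mean images first. If excluded cortex has signal, scale each person's normalised, smoothed volumes voxelwise by the group mean over their own mean, then refit. If holes persist, try a lower masking threshold with an explicit brain mask.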